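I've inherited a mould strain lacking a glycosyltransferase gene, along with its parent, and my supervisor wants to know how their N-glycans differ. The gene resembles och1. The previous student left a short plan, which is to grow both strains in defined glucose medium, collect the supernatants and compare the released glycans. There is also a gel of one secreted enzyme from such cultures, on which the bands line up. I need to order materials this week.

What would make this comparison fail even if the enzyme works? It would fail if the parent never made the product. Defined medium carries exactly that risk: Aspergillus fumigatus grown in minimal medium looks like its own och1 mutant, while in Sabouraud broth it makes additional glycans that the mutant cannot. I would rather control for some background than lose the difference altogether.

So the main change is to grow everything in both media. I'll order enough for Sabouraud at 40 g glucose, 5 g peptone and 5 g pancreatic digest of casein per litre, adjusted to pH 5.6. That recipe avoids yeast extract and its mannoproteins. If our mould tolerates it, I'll start with three days at 37 °C, which is workable for A. fumigatus but not a proven optimum. Support for Sabouraud comes from a single strain background, so I'll pilot a couple of other broths too.

I also need cloning reagents to complement the mutant from the gpdA promoter. That strain may overproduce the glycans, but it lets me tell an unused pathway from an inactive enzyme.

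For background, one batch of broth will supply every flask, including one that I leave uninoculated and process identically. Anything coming from the ingredients should appear there and in the mutant.

The old gel is inconclusive, being one protein from one medium. I'll profile the whole secreted pool against Man5GlcNAc2 to Man9GlcNAc2 standards. Cores should dominate, perhaps shifted by a galactofuranose, so I'll search for additional peaps, including those much larger than Man9.

My criterion will be presence in the parent, absence from mutant and blank, and recovery after complementation. Mass spectrometry and mannosidase digestion will then test for outer chains. If only the gpdA strain has extras, I'll keep searching for an inducing medium. If none does, expression and backup enzymes are the next things to investigate.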